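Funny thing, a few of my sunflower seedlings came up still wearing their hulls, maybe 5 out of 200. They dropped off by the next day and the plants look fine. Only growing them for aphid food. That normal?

Yes, that's completely normal, and 5 in 200 is nothing to worry about. Sunflowers pull their seed leaves up through the compost, which usually scrapes the hull off on the way. A few carry it up with them, especially if they were sown a little shallow or the surface was dry. Yours shed theirs within a day, so they'll feed the aphids just as well as the rest, and you needn't change anything.

If one ever stays clamped on for several days, wet it, give it ten minutes or so to soften, and ease it off with your fingers, since pulling it dry can tear the seed leaves. Should a later tray have lots of them, sow about 2 cm deep and lightly firm the moist compost on top.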